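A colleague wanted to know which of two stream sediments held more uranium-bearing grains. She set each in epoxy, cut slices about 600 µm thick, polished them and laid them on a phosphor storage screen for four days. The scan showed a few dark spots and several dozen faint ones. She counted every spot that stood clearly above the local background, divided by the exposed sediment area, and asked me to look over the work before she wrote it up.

A hasty correction that struck out the faint spots because the slices are thick would throw away evidence of real grains. That worry belongs to high-voltage gas detectors. In those instruments, surface air pockets in sections thicker than about 100 µm can make weak false hotspots, probably by building up charge and discharging. Each spot must then be plotted against time, since long-lived grains stay steady, pockets tend to climb for hours and level off, and dust tends to fade.

Her slices, however, lay on a phosphor screen. It stores energy from radiation passively, with no high voltage at the sample, so nothing drives such discharges. She has no need for time profiles or thinner slices, and her count above local background is the right approach.

She should go ahead, applying the same counting rule to both sediments and reporting spots per unit area with their counting uncertainty. As usual, the figures describe detectable grains near the polished face, rather than every grain in the slice.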